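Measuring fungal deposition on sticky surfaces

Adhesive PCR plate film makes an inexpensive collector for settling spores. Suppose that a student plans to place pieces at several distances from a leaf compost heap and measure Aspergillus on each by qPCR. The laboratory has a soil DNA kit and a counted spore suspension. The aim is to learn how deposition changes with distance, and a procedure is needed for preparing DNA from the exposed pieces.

The film should go into the lysis tube. Releasing spores with acetone or ethanol and extracting the dried residue can make a loaded collector appear empty, and the cause has not been identified. Direct bead-beating can yield about as much DNA as spores without film. Both findings rest on limited data, and comparable recovery is known for Aspergillus and Talaromyces dried from liquid onto Bio-Rad Microseal 'B' and extracted with PowerSoil Pro.

Using those materials, loosely fold a 3 × 1 cm piece so that only its edges meet. Beat it in 800 µL of lysis solution for two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses, icing after each set. Complete the kit and elute in 36 µL of C6. Detection is unreliable below about 100 spores and occasionally fails above that.

Other adhesives may perform poorly even when they remain intact. Before sampling, compare triplicate pieces carrying about 10,000 dried spores with film-free spores, including a blank film and an inhibition check. Adopt the material if recovery is within about twofold, confirmed at the expected field load.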